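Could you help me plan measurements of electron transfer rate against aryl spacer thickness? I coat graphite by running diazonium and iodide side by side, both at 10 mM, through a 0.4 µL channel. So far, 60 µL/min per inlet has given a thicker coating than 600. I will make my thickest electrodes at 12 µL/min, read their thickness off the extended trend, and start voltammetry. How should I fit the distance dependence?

Your slowest setting gives one second of residence, long enough that byproduct iodine may destroy most aryl radicals. Those supposedly thickest electrodes could be monolayers, with thickness overestimated two- to threefold, which would ruin the fit.

The flow giving maximum thickness is uncertain, so compare 30, 60 and 120 µL/min per inlet at equal duration. Keep the winner and make your series by varying run time from one minute to two hours. Fit the logarithm of rate against heights measured by atomic force microscopy at matching positions, checking for pinholes too.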